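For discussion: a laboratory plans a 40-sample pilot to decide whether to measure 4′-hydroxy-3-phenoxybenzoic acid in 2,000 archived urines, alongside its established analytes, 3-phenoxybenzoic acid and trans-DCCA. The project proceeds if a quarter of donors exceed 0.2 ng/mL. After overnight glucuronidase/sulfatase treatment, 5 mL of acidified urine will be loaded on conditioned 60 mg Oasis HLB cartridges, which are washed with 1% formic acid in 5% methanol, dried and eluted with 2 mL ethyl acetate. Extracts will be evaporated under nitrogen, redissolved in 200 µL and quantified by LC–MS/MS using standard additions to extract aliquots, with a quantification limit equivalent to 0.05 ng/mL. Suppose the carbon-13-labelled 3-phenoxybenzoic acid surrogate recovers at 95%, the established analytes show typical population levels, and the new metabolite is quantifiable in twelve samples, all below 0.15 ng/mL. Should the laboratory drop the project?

You need ten of forty donors above 0.2 ng/mL and have none. Sampling luck is a poor explanation, since a true prevalence of a quarter would give that result about once in 100,000 representative pilots. Instrument sensitivity is adequate, and standard additions correct for ion suppression. Typical levels of the established analytes also argue against an unusually unexposed population or a generally spoiled archive.

But the instrument sees only the free metabolite that reaches the vial. Additions made to the extract cannot reveal anything lost earlier, so poor recovery would look just like low exposure. The 95% surrogate recovery seems reassuring until you consider that it describes 3-phenoxybenzoic acid. The new analyte has an extra phenolic group, which could make it harder to elute from dried HLB with just 2 mL of ethyl acetate, or more vulnerable during evaporation. Incomplete cleavage of its conjugates could hide it too, though overnight treatment with both enzyme activities makes that a lesser concern.

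Could a loss be large enough to change your decision? Twelve samples already read between 0.05 and 0.15 ng/mL. If recovery were 80%, none would reach the threshold, whereas at 20% all twelve would exceed it and the project would qualify. Nothing in the pilot distinguishes those cases. Low recovery is only a risk, but I am confident that these data cannot yet justify stopping.

So do not drop it yet. Spike several of the urines with the hydroxy metabolite itself at 0.2 ng/mL before processing, and compare them with matching aliquots spiked after extraction, subtracting the native signal. If recovery is high and consistent, drop the project. If it is poor, fix the extraction, trying methanol elution first, and rerun the forty.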